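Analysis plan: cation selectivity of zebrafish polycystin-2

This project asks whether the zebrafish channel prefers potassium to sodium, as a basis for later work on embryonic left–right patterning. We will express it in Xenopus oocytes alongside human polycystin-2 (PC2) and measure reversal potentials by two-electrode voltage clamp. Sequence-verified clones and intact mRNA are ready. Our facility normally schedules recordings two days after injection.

Wild-type PC2 current can take a week to emerge in oocytes, with 90 ng of mRNA undetectable at days 3–5 yet measurable at day 7. Reversal potentials collected on the facility's schedule would probably describe background conductances.

Our primary condition will therefore be 90 ng on day 7. This choice rests on work from one laboratory with continuously shaken cells and may not transfer to zebrafish. A pilot will cross 30, 60, 90 and 120 ng with days 5 and 7. Surplus oocytes will be maintained in antibiotic-supplemented ND96 at 16–18 °C, and we will adopt a condition giving healthy cells with currents clearly above age-matched water controls. An early blank will not count as inactivity.

We will not substitute an F604P-equivalent channel. Beyond altering gating, F604P can invert the effect of polycystin-1 on inward current, so it cannot be assumed to represent wild type.

Recordings will begin in buffered 100 mM NaCl lacking added calcium. We will analyze end-of-pulse currents from 400 ms steps, applied from −50 mV and spanning −100 to +100 mV in 20 mV increments.

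Before estimating selectivity, we will require suppression by D643K, or its zebrafish counterpart, at a 1:1 mRNA ratio, with no effect of that mutant alone. Supporting checks will be extracellular tag staining without permeabilization, divergence from scaled control curves at positive voltages, and greater inward current in KCl.

We will then measure reversal in 100 mM potassium, sodium, calcium and NMDG chlorides, including 10 µM T16A(inh)-A01 as an incomplete blocker of calcium-activated chloride current. For monovalent ions only, we will calculate

P_X/P_Na = exp[F(E_X − E_Na)/RT],

where E is the reversal potential and RT/F is about 25 mV. The human reference should follow K⁺ > Na⁺ > Ca²⁺ > NMDG⁺. Our conclusions will cover the overexpressed channel and will not establish its behavior in embryonic cilia.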